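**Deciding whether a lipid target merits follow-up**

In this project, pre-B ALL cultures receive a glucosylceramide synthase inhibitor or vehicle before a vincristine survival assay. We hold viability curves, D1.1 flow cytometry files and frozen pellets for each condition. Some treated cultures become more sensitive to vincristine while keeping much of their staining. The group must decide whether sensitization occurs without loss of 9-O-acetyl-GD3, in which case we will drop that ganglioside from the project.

1. **Do not drop the target on the strength of persistent staining.** D1.1 binds a sugar epitope and detects many proteins in pre-B ALL extracts. Cells could lose the ganglioside yet remain stained. The protein contribution is unknown, so no fixed correction is available.

2. **Measure the lipid in treated and vehicle pellets.** Extract equal cell numbers and use mass spectrometry or thin-layer immuno-overlay with standards. Omit alkaline cleanup because it destroys the acetyl ester. This measurement matters most to the decision.

3. **Look for reactive proteins.** Prepare lysates in 1% Triton X-100 at pH 7.4. Develop neighboring strips with D1.1, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe. Protein-bound 9-O-acetyl sialic acid can survive blotting. Expect numerous antibody bands, including ones near 100 and 75 kDa, though evidence across lines is thin.

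4. **Enrich on Cancer antennarius lectin.** Bind in 50 mM calcium chloride and elute with 200 mM citrate. Blot input, flow-through and eluate, because many reactive proteins stay unbound and may lack O-acetylation.

5. **Add sialidase to the eluate.** The 100 kDa band, attributed to sialylated nucleolin, should disappear as nucleolin moves to roughly 75 kDa. A surviving doublet there may reflect resistant sugars or sialic-acid-independent binding. The Clostridium perfringens enzyme favors α2,3 linkages and may be hindered by O-acetylation.

6. **Confirm the carriers.** Blot immunoprecipitated nucleolin with D1.1, since matching size does not prove identity. Submit unknown bands for mass spectrometry.

7. **Check the modification.** Incubate replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. Probe signal lost only with active enzyme establishes O-acetylation. Repeat with D1.1, whose requirement for it on proteins is unproven.

8. **Decide from the lipid result.** If the ganglioside fell, keep it as a candidate, remembering that the inhibitor also lowers other glycolipids. If it held steady, sensitization did not require a fall in its total amount.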